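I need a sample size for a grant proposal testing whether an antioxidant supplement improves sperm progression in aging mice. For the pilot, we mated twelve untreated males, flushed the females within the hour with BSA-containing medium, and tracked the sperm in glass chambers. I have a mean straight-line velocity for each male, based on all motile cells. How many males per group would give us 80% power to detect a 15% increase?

I would repeat the pilot before calculating, because both its mean and its variance may be misleading. Even in BSA, glass traps the heads of most freshly ejaculated mouse sperm, on the order of three quarters. These cells still beat and can enter your motile average. When a proportion f stays trapped, that average is approximately (1 − f) times the free velocity. Adding animals will not remove this bias, and keeping only the few free cells risks selecting an odd subset.

1. Prepare a less adhesive chamber. Immerse warm, clean slides and coverslips in melted 0.5–1% agarose in water, drain, and dry. Mount them coating inward on spacers of about 100 µm, rehydrate with medium at 37°C, and remove the excess.
2. Prove that it works, since everything else depends on this and the recipe is not established for your samples. Put one fresh ejaculate into both coated and bare chambers. Spare epididymal sperm are too weakly adhesive to reveal a failure.
3. Review the footage for pinned heads with moving tails, recording motile cells as free, briefly pinned or permanently pinned. The last two classes together should be about 10% or less, with no weakening of the beat. If they are higher, fix any breaks in the film or test poly-HEMA.
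4. Redo the pilot on the accepted surface. Replace “within the hour” with short, fixed collection and filming times, because adhesiveness changes as the sample ages.
5. Average the attachment-free tracks for each male and record his attached proportion. In the main experiment, if the supplement shifts that proportion, check your conclusion with attached tracks added back.
6. Take the mean m and standard deviation s of the new per-male values. For 80% power at a two-sided 5% level, you need approximately n = 16s²/(0.15m)² males per group. Allow extra for failed matings and uncertainty in s.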